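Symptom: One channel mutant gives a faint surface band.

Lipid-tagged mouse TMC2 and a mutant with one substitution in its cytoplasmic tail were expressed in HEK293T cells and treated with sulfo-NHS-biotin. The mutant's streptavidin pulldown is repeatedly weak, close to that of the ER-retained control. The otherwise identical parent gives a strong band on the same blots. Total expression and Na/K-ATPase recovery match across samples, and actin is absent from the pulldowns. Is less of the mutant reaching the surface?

Likely cause: Yes, the mutant has lower surface abundance.

A faint band can mislead when a protein offers the reagent no reactive extracellular amines. That is the suspected reason why lipid-tagged mouse TMC1 labels poorly even at the surface. It becomes a concern when the exact parent has never been shown to label, or when a mutation removes or masks an external lysine.

Here the parent labels well above the retained control, and the substitution is cytoplasmic, leaving the external lysines in place. Biotinylation suits this comparison, and there is no need to replace it with imaging and fractionation.

Action: Quantify the blots as usual.

1. Use exposures within the linear range and subtract background.
2. Divide each pulldown signal by its input, correcting for the proportions loaded.
3. Express the mutant's ratio relative to the parent's from the same experiment.
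4. Report the mean and spread across independent transfections, alongside the retained control.

Conclude that surface expression is reduced. Whether the channels that do arrive conduct normally is a separate question for recordings.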